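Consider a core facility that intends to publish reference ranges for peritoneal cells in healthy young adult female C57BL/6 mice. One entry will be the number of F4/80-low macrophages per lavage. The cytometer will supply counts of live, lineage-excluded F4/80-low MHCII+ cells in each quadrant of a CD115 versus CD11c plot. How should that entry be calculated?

Let A be the CD115+ CD11c− macrophages and D the double positives. D receives both monocyte-derived macrophages and probable dendritic cells, so A + D risks overcounting, while A alone misses macrophages. CD64 cannot partition D.

Intracellular RELMα marks the monocyte-derived cells in D whose replenishment strongly requires CCR2. After surface staining, fix, permeabilize and stain for it. A fluorescence-minus-one threshold then gives D = P + N, where P is positive and N is negative.

Publish A + P as macrophages, and give N its own range as probable dendritic cells.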